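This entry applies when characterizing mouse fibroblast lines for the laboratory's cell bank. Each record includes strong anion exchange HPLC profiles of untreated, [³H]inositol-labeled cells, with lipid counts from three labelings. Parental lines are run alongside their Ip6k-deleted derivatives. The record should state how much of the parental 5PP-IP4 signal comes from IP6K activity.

1. Verify that the derivative lacks all IP6Ks, IP7 and IP8, because partial deletions retain activity.
2. Using standards, integrate 5PP-IP4 apart from the preceding I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak, whose rise after deletion can hide the loss.
3. Normalize to lipid counts and record 1 − deleted/parental. This share can be most of the peak, but measure it, since the evidence comes from one human line.
4. Label the leftover signal unidentified, because another species appears to co-elute. The calculation assumes that species stays constant.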